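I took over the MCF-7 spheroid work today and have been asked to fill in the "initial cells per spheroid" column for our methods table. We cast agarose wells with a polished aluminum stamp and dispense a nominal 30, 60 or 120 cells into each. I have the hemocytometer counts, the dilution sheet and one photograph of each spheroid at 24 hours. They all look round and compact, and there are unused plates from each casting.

I could copy the dilution sheet, but that only gives me a ceiling. Lifting the stamp can tear the gel surface, and cells lodge in the rough patches even though agarose is non-adhesive. Polish or a coating won't reliably prevent that. I could be missing a tenth to a half of the cells, and most of those would still be stuck days later. My photographs can't settle it, because whatever reaches the bottom can still form a neat ball.

So I need to do the following with the spare plates.

1. I'll keep the suspension stirred and count about ten test dispenses at each density.
2. I'll define the start as 12 hours and image several wells per casting, all the way from rim to bottom. This is the check that matters most. Fluorescently labeled cells will make strays easier to spot.
3. I'll subtract the cells outside the aggregate from the cells delivered to get the starting number, then divide by cells delivered for the collected fraction.
4. I'll compare that with nuclear counts in a few aggregates taken before much division.
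5. I'll give seeded and measured numbers separate columns, with standard deviation, well count and time.

If the walls are clear, the delivered count will do. If losses are large or erratic, I'll try shaping wells with air. That takes 100 µL of 1.5% agarose at 40 °C per well of a 96-well plate, with a flat-tipped needle of 260 µm bore centered 3 mm above it. I'd blow filtered 25 °C air at about 10 L/min for 30 seconds, adjusting flow and height together until a cavity forms without the liquid oscillating. Then I'd image to see whether cells settle within minutes.

The loss range is poorly documented, so I won't borrow it as a correction. Any batch I can't check gets "cells seeded per well; incorporation not measured."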